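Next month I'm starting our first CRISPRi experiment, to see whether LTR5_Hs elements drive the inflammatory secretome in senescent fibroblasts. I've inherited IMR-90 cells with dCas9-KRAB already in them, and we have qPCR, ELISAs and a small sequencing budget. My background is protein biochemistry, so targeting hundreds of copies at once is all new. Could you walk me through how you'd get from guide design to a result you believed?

I'd use two independent guide pools and believe the result when both silence LTR5_Hs and reduce secretion while the cells stay senescent.

- Test the inherited cells first with a proven guide, looking for about 80% knockdown. Check mycoplasma and population doublings, then freeze plenty.
- Start from the guides in Fuentes, Swigut and Wysocka (2018), checking that they suit your Cas9 species, or design against the Dfam consensus. Choose three to six per pool, mapping their coverage and avoiding gene promoters. Express each pool from one vector, with a matched non-targeting control.
- Transduce and select while cells still divide, then give 10 Gy and harvest about ten days later alongside proliferating controls. Run three independent transductions.
- Measure HERV-K, IL6 and CXCL8 by qPCR. DNase treatment and no-RT wells are essential with multicopy targets. Include about five other expressed endogenous retrovirus families, even ones your guides don't match. Silencing one might lower others by reducing interferon or NF-κB signalling, though this is uncertain in fibroblasts.
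- Run IL-6 and IL-8 ELISAs on 24-hour conditioned medium, normalised to cell count. Confirm senescence with EdU, p21 and lamin B1 loss.
- Spend the sequencing budget on paired-end RNA-seq of validated samples, using TEtranscripts for families and unique reads for individual loci.

If silencing is weak, try ZIM3 KRAB. If secretion falls, HERV-K siRNAs help separate effects of viral transcripts from LTR enhancer activity, which you can then test by targeting individual copies. If other families fall too, report them as possible contributors, even when both pools agree.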